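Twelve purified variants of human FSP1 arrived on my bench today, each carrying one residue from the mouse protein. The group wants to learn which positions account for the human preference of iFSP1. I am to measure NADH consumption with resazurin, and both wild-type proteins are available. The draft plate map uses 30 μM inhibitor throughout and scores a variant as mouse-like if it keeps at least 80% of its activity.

Would wild-type mouse protein itself meet that score? Probably not. Although iFSP1 spares mouse FSP1 in cells, it inhibits the purified enzyme in this assay with an IC50 around 13 μM, compared with 0.33 μM for human. A fully mouse-like variant would keep only about 30% at 30 μM, and I would dismiss the very substitution we are looking for.

Those figures rest on one laboratory's work, and our constructs may differ. I will start with curves for both wild types over roughly 0.01–100 μM, solubility permitting, with NADH and resazurin held constant. I will fit the blank-corrected rates to 1/[1 + ([I]/IC50)^h], normalizing each protein to its own solvent wells.

The variants then get screened at the geometric mean of my two IC50 values. I expect this to be about 2 μM, where human keeps roughly 14% and mouse roughly 86%. Repeated wild-type runs will define the human-like and mouse-like ranges. Variants falling between them need complete curves, since a single residue may explain only part of the difference.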